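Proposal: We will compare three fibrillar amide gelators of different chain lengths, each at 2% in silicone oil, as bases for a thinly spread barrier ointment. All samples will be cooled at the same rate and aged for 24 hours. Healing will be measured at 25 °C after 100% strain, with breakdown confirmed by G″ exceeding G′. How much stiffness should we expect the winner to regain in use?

Review: Thermal history often confounds such comparisons, but your common cooling and ageing schedule takes care of that.

The weak point is that the trial stops well short of the service conditions. Materials that have only just been made to flow can mend far better than thoroughly disrupted ones, probably because most of their framework is still there to reconnect. Your assay applies 100% strain, while spreading applies many times that. I would therefore treat the winner's score as optimistic. It might exceed 90% in the assay and be nearer 10% after severe shear, although the evidence is too sparse to predict a figure, or to assume that the ranking will hold.

Please remove the claim that G″ exceeding G′ confirms breakdown. A fibrillar gel can flow at fifty times its crossover strain and heal, yet suffer lasting damage at several hundred percent. Add fresh samples of each gel at 700%. At both amplitudes, run three or four cycles of 10 minutes' strain and 50 minutes' recovery, with one linear probe strain throughout. Express recovery against the initial G′, and weight the 700% values most when selecting the base.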